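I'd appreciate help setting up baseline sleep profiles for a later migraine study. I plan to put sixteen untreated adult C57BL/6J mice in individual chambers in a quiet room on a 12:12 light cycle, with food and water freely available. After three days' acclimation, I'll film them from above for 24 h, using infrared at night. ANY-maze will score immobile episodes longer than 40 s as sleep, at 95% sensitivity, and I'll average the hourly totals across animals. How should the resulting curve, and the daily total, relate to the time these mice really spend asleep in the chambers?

Since the camera measures stillness, the main question is how often a mouse is still but awake, or asleep but uncounted. Quiet wakefulness will add some false sleep, while naps shorter than 40 s and bouts broken by twitches will be missed. To distort the profile seriously, these errors would have to amount to a large share of each hour. That is unlikely in healthy, acclimated C57BL/6J mice, which seldom stay motionless for 40 s while awake and get most of their sleep in longer bouts. The two errors also partly offset each other. The 95% setting helps by tolerating small movements such as breathing.

Tracking could also differ between day and night if infrared contrast is poor or the mouse disappears under a hopper or nest. This should be minor with a clear overhead view, and a few minutes of footage from each phase will show whether the outline holds.

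Your curve should therefore follow real sleep closely, with high values through the light phase, a sharp fall around lights-off, and usually a siesta later in the night. As rough estimates, expect 10–12 hours of sleep per day, about two-thirds of it in the light, with the group mean within 5–10% of what EEG would give and hourly means typically within a few minutes. The plan is sound for baseline amount and timing, although it won't separate REM from non-REM sleep. The later migraine study will need its own check, because pain or sedating drugs can make an awake mouse lie still.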